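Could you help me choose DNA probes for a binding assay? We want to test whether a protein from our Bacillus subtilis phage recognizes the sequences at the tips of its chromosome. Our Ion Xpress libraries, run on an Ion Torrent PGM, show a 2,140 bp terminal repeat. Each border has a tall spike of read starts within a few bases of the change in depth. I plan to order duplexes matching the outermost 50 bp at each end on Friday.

Hold the order until you have read both ends directly, because a 50 bp probe could miss the real tip entirely. In these libraries, a convincing spike can sit about 75 bp inside the terminus, even with the opposite end correct. Poor recovery of terminal DNA displaces the depth change too, so their agreement cannot reassure you.

1. Design an outward-facing primer for each border, within the repeat and 150–250 bp from the spike.
2. Use virion DNA as the template for run-off Sanger sequencing, and read well beyond each predicted end.
3. Find the untemplated A where the trace falls to about half height. One repeat copy has run out there, and the preceding base is your terminus.
4. Recalculate the repeat and measure your probes inward from the confirmed ends.

Please do not simply slide the probes out by 75 bp. That size rests on limited evidence, and your offset could be zero or larger. Until the traces arrive, treat both borders as approximate and 2,140 bp as a likely minimum.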